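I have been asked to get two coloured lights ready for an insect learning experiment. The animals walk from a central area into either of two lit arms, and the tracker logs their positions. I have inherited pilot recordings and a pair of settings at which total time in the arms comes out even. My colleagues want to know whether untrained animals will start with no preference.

First I need to know what they will score, and over how long. Totals blend entering with staying, so whichever light holds animals longer may have been dimmed until it loses the first choice. I can't guess the direction from a colour's reputation.

I'll tally first entries in the pilot and draw occupancy second by second, watching for a lead that reverses. Then I'll vary the intensity ratio using their trial length, fit their score against log ratio, and verify its neutral point on new animals. If entries and time disagree, we need another pair or measured control baselines.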